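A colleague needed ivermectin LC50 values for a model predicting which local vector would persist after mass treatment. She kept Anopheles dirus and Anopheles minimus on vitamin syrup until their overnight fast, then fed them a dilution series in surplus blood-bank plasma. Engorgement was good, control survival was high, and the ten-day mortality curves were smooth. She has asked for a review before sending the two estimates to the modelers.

These estimates could exaggerate the advantage of An. dirus after treatment. The chief problem is the meal. Wild mosquitoes drink whole blood, and plasma with equal ivermectin kills fewer An. dirus but more An. minimus. The errors therefore compound when the species are compared. Drug-free controls reveal nothing about this, and the unexplained reversal rules out a common correction.

Her rearing adds to the distortion. Vitamins given up to the fast can raise the An. dirus LC50 by roughly two thirds, with no evident shift in An. minimus. Two days of vitamins avoids most of that rise and seems to keep background deaths low.

She should repeat the assay as follows:

1. Provide 5% multivitamin syrup with 5% sucrose for 48 hours after emergence, followed by 10% sucrose. Renew cotton daily, and keep part of the cohort on sucrose throughout.
2. Dilute the DMSO stock in human AB-positive plasma in amber glass, since saline in plastic can lose much of the drug.
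3. Add one part dilution to 99 parts fresh whole blood, and prepare matching drug-free controls. Mosquitoes largely refuse frozen whole blood.
4. If stored plasma is unavoidable, add fresh, compatible red cells to a hematocrit of 0.45 and multiply plasma concentration by 0.55. Test this mixture against fresh blood at matched, partly lethal concentrations in each species.
5. Pilot a concentration range for each species. Feed females aged 5–7 days after 16–20 hours with only water.
6. Hold engorged females on 10% sucrose and count deaths for ten days.
7. Fit mortality = b + (1 − b) × C^h / (LC50^h + C^h), where C is meal concentration, b is fitted baseline mortality and h is slope.

This advice rests on one syrup and one colony per species, and the survival benefit is uncertain. Her sucrose-only group will show whether brief supplementation keeps b low without materially moving the LC50.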